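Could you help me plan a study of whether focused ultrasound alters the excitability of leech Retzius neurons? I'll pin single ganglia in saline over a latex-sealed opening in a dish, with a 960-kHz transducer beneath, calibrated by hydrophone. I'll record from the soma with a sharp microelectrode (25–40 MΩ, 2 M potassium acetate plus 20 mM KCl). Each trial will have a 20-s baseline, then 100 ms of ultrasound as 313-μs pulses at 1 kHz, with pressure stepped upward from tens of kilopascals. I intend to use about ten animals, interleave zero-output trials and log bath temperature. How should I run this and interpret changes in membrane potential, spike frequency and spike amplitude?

A sharp electrode reports faithfully only while the membrane seals around its tip. Ultrasound from below exerts radiation force on the latex, ganglion and glass, drives streaming, and here delivers a 1-kHz mechanical beat. Micrometre-scale relative movement could loosen the impalement.

Little leak is needed. For a cell with roughly 20 MΩ input resistance resting at −50 mV, a 100-MΩ nonselective shunt gives about 8 mV of depolarisation. Firing would accelerate and spikes would shrink, with larger leaks silencing the cell. Resealing would make this reversible, and it would grow with pressure, just like neuromodulation. Zero-output trials, hydrophone calibration and bath temperature cannot reveal it. Heating itself should be negligible at the lower pressures with such brief exposures.

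The likeliest outcome is therefore little effect at low pressure, followed by abrupt, variable depolarisations dominated by electrode disturbance, and sometimes loss of the cell. Falling input resistance would not settle the cause, because opening real channels also lowers it.

The main test should use unimpaled cells, with Retzius spikes recorded by suction electrode from a nerve root outside the focus, or with calcium imaging checked for motion. Spike identity can be confirmed by impalement afterwards. In separate intracellular trials, monitor resistance and bridge balance, allow full recovery, and mimic the disturbance with micrometre piezo displacements of the electrode without ultrasound. Changes in voltage, frequency and amplitude that displacement reproduces should be treated as probable leak. Claim neuromodulation only if firing also changes at matched pressures without an electrode in the cell.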